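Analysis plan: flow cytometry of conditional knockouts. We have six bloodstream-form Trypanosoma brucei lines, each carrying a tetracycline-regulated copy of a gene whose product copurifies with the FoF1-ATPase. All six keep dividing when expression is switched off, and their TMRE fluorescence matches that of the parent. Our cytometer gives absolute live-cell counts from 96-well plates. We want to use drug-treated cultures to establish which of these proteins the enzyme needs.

We will titrate carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme, up to millimolar concentrations. Spare ATPase capacity keeps TMRE normal, and direct inhibition with oligomycin may shift the EC50 only about twofold even after heavy depletion. Carrier inhibition can shift it tenfold or more. After about four days of repression, we will normalize counts to each culture's drug-free wells and calculate EC50(gene on)/EC50(gene off), judging ratios against parental scatter. Because supporting evidence is limited, we will first try both drugs on a known subunit knockdown. Hits will need blue native confirmation.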